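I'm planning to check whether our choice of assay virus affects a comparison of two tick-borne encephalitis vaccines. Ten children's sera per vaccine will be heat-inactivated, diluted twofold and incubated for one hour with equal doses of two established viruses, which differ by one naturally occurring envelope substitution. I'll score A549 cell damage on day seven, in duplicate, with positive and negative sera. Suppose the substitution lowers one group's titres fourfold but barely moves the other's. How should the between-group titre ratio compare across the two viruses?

Let's start with what a cell-damage neutralisation test relies on. It was built for viruses that reliably injure the indicator cells, so that an intact monolayer means infection was blocked. Tick-borne encephalitis virus does damage A549 cells, and our negative sera check that for each variant. Could the substitution change growth or general ease of neutralisation? That should move both groups' titres together, so it would largely cancel between groups and would hardly explain a fourfold fall in only one.

We also need titres within the dilution range. A group stuck at the floor or ceiling could look unmoved, but we would see that directly, and vaccinated children's sera should generally give measurable endpoints.

Now we can call the geometric mean titres A and B on the original virus. On the variant they become A/4 and roughly B, so the ratio of the affected group to the other falls to about a quarter of its former value. For example, 160 versus 160 becomes 40 versus 160. Ten sera per group will make the exact factor imprecise, but we expect a roughly fourfold shift, meaning that the choice of assay virus does affect the vaccine comparison.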